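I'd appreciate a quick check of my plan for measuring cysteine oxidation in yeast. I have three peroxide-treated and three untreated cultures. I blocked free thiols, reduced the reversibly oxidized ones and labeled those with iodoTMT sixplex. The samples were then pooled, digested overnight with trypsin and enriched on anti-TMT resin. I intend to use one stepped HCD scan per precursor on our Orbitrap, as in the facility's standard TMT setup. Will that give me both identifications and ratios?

Yes, your standard setup is appropriate. Reporter yield becomes a serious obstacle when iodoTMT-labeled proteins are fragmented intact, because they need much more energy to release reporters than to give sequence information. That situation calls for separate identification and quantification scans. Your trypsin step means the instrument will see peptides, which normally provide both kinds of ion in one stepped HCD spectrum. A second scan would mostly cost you acquisition time.

Use the facility's usual energies and isolation window, and make sure the MS2 range includes the reporters at m/z 126–131. Search with iodoTMT and your blocking reagent as variable cysteine modifications, and filter to a 1% false discovery rate. Apply the reagent lot's isotope corrections and your normal signal and co-isolation filters, then summarize the intensities by site and compare the groups. Most well-identified labeled peptides should have all six channels.

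If you saved some unenriched material from each culture, measure protein abundance too, so that you can distinguish changes in oxidation from changes in protein amount.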